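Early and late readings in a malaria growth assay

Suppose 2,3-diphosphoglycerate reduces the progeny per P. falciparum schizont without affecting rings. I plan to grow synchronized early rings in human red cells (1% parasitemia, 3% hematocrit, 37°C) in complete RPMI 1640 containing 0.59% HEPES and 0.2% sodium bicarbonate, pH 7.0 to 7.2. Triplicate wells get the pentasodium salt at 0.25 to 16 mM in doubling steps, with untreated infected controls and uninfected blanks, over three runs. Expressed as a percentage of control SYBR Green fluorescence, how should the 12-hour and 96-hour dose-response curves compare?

SYBR Green reports parasite DNA. At 12 hours, early rings have not begun replicating their DNA, so treated and control wells should contain the same amount. By 96 hours, about two rounds of schizogony and reinvasion have occurred, and any loss of progeny compounds. For example, 70% of normal yield per cycle leaves roughly half the control signal.

Could the salt lyse the red cells and imitate inhibition? The top dose adds 80 mM sodium and at most about 100 mOsm/L, which shrinks red cells modestly rather than bursting them, and each dilution halves that load. Roughly 25 mM HEPES and 24 mM bicarbonate should hold any pH shift to a few tenths of a unit, far from hemolytic conditions.

After blank subtraction, the 12-hour curve should therefore be flat near 100%, while the 96-hour curve should fall with increasing dose, to roughly the square of the relative yield per cycle.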